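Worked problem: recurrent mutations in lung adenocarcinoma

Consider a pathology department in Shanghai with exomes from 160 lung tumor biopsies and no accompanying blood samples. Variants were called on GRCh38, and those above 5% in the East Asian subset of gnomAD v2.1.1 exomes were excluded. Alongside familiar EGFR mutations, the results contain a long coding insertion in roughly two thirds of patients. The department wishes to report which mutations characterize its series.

The telling detail is that one old release, built on GRCh37 and lifted over, is the only barrier against inherited variation. Such a resource can lack an allele that most people carry, and no frequency threshold catches an unlisted allele. The insertion may well be a polymorphism.

Normalize the variants and obtain current ancestry-matched frequencies, never converting a missing value to zero. Exclude whatever exceeds 5% in at least one of gnomAD exomes, gnomAD genomes, ExAC, 1000 Genomes or a Chinese panel. Search a further local resource for anything still highly recurrent.

Updating the exome release alone may raise exclusions by tens of percent, although this is not established across pipelines. Check on identical calls with 100 × (new removed − old removed) / old removed.

Errors remain possible in both directions. Examine database quality flags and allele numbers before trusting an exclusion. Mark a retained variant as possibly inherited if most carriers show it in 40–60% of reads, and report all survivors as candidates until matched normal tissue is tested.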